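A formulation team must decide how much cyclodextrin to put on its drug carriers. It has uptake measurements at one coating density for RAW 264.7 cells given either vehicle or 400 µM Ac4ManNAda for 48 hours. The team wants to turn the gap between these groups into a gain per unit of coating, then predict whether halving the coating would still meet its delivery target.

The prediction depends on which part of uptake scales with coating. Write labeled-cell uptake at density d approximately as U(d) = B + A + R(d), for baseline, activation and recognition. The measured gap contains A + R(d), yet only R depends on coating.

A arises because this treatment itself boosts CD11b and gives roughly lipopolysaccharide-level CD86 and F-actin, even though nitric oxide stays flat. Dividing the whole gap by d can therefore exaggerate the coating's value.

Since R(0) = 0, offer uncoated and coated carriers to the same labeled batch. Then R(d) = U(d) − U(0), and A is U(0) minus vehicle-cell uptake of uncoated carriers. Verify R by preblocking carriers with amantadine. If recognition is linear, U(d/2) = U(0) + R(d)/2. Check that density directly, because multivalent binding is often nonlinear.

Establish A's source with cyclodextrin-free treatments: amantadine and adamantanecarboxylic acid up to 800 µM, 2 mM ManNAc, and 400 µM Ac4ManNAc. Expect partial activation from the adamantanes and none from ManNAc. Ac4ManNAc's effect is unestablished, as is A in other cells.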